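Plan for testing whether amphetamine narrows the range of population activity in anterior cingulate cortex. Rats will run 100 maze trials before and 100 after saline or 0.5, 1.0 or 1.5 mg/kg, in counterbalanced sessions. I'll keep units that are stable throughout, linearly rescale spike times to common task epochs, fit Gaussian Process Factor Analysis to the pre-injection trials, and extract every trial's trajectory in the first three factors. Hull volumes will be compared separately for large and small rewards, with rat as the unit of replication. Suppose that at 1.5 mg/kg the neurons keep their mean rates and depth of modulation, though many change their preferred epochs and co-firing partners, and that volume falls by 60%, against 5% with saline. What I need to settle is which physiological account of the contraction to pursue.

I should not pursue an account of contraction yet, because the result points to reorganized activity that has moved out of the axes I am measuring.

The factors are fitted only to pre-injection trials, so they describe which neurons varied together then. When neurons change partners and preferred epochs, their activity projects less strongly onto those loadings, and the model treats much of it as noise. The hull shrinks even if the population covers just as much space in other directions. A 60% volume loss needs only about a 26% reduction along each of three axes. Preserved rates and modulation depth also argue against a general damping. Saline does not control for this, since the old axes still fit when the correlations stay put.

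I will fit each period separately and compare held-out trajectories in common firing-rate units, along with total variance, dimensionality and the angles between subspaces. If the volume recovers in the post-injection axes, the physiology to explain is ensemble remapping. Only shrinkage that survives refitting would support a narrower range.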